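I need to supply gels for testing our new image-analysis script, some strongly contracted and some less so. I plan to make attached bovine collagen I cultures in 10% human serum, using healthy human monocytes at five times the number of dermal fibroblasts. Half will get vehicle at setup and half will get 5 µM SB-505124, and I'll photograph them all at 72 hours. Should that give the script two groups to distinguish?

The contrast will come from monocytes driving fibroblasts to pull on the collagen, with TGF-β receptor blockade reducing that contraction in half the wells. Does my schedule allow it? With 1 µM tofacitinib it wouldn't, since that drug strongly inhibits these gels when given at 24 hours but not at setup. But I'm only using SB-505124, which works when given immediately and misses its chance a day later. A second addition time would gain me nothing. I'll dose at setup and take the photographs at 72 hours.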